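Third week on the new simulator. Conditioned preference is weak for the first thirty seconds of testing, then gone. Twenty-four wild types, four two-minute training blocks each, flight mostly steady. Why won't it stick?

My best bet on a new rig is that the heat is poorly aimed or set, leaving a weak memory that extinguishes quickly. Some fading is normal once the heat is off, but eight minutes of training should give a preference index of roughly 0.2 to 0.4 across a two-minute test.

Start by plotting avoidance for each training block from the data you already have. It should climb to around 0.6 or better. Then consider these causes in order:

- The heat may be too weak or too strong. Flies that linger in the punished quadrants need better aim or more power, while flies that spin, stop or worsen across blocks need less. Check the spot on every fly's head, and try three power levels with a few flies each, keeping the lowest that gives prompt escape.
- They may be escaping heat without learning the cue. Suspect this if avoidance is good but they keep reentering the hot quadrants late in training. Check that the heat switches at the intended boundaries, that the display stays identical in the test, and that the cues are large and distinct.
- If your background is black, the patterns may sit too low. At or below eye level, they can leave little memory despite good avoidance. Try centering them 10° to 20° above the eye's equator (20° for color), and level each head, since tipping it up lowers them in the fly's view. The best height may vary between rigs, so compare a few by their heat-off scores.
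- Steering bias may be swamping the preference. Look for steady rotation in the position traces. Zero the turning signal for each fly, check it for drift afterward, and confirm that flies can hold a single stripe at your gain.
- The flies may be tiring. If flight weakens late, use flies two to four days old, tethered the day before and kept with sugar and water.

Next, run four minutes of pretest, two training blocks, one test block, two more training blocks and a final test, without pausing. Punish each cue in half the flies. Score whole blocks, because a fly that simply ends training in a safe quadrant can look as though it remembers for the first few seconds. Randomizing the panorama's position at test onset will expose that.

If it still fails, borrow a wild-type stock that learns in another lab's simulator, along with their settings, to separate flies from rig.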